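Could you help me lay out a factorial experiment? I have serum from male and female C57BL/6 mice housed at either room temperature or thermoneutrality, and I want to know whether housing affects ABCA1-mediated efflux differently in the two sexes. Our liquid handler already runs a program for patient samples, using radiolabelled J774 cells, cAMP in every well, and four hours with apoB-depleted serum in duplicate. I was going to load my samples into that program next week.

First, reprogram the robot so that every serum also goes onto cells without cAMP, with enough wells to resolve a gap of about one percentage point. Your totals will probably be 10-12%, of which only 0-2 points will reflect ABCA1. Assuming the share seen with patients could put you out severalfold, and the existing program would mostly compare other efflux routes.

Prepare the sera by adding 0.4 volumes of 20% PEG 8000 and spinning out the precipitate. Dilute the supernatants to 2.8%, which corresponds to 2% serum.

Give half the labelled wells 0.3 mM cpt-cAMP for 16-18 hours, then run the four-hour efflux with at least three wells per serum per condition. Keep each mouse's wells on one plate and spread all four groups across plates. Both conditions need serum-free blanks and lipid-free apoA-I. If apoA-I efflux climbs severalfold with cAMP, induction worked, however little the sera respond.

Express release as 100 × medium counts / (medium + cell counts) and remove the appropriate blank. Each animal's ABCA1 estimate is its mean with cAMP minus its mean without. Leave values below zero as they are.

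The standard error of that estimate is sqrt(s1²/n1 + s2²/n2), where s and n are each condition's standard deviation and number of wells. At a standard deviation of 0.5 points, duplicates leave an error of half your likely signal, while eight wells per condition reduce it to a quarter.

Spend next week on a pilot to settle well and animal numbers, remembering that an interaction may be only a fraction of a point. The range I quoted has a narrow evidence base and may shift if housing substantially alters HDL, so let your measurements take precedence.

Finally, fit sex, housing and their interaction to the per-mouse differences. Present these in percentage points, with both totals alongside.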